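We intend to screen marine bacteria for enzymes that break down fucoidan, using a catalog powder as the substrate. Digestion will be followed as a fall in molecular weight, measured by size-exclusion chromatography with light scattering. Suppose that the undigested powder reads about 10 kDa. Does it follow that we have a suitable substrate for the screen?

Scattering depends on mass and concentration, so it cannot identify sugars. One commercial "fucoidan" reads that size although its only detectable sugar is mannitol.

Fucoidan requires sulfate and fucose, so measure those. Reject powder lacking the 1210–1260 cm⁻¹ infrared sulfate band. Then hydrolyze it (2 M trifluoroacetic acid, 120 °C, 2 hours) and identify sugars by HPAEC-PAD, including a mannitol standard. Six carbons weigh 72 and sulfur weighs 32, so combustion data give sulfates per sugar as 2.25 × (%S/%C), assuming all sulfur is bound. Start screening only with major fucose and substantial sulfate.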